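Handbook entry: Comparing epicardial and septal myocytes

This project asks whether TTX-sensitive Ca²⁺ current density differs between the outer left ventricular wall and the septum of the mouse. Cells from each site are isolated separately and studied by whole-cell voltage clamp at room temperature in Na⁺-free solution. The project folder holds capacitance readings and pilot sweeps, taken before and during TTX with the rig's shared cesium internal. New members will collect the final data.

1. Replace the shared internal with 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA. This matters most. Cs⁺ escapes through Na⁺ channels, survives TTX subtraction and can cancel the entire Ca²⁺ signal, whereas NMDG⁺ cannot pass.
2. Titrate to pH 7.3 with HCl, correcting overshoot with Tris base, because CsOH, KOH and NaOH reintroduce permeant ions. Keep osmolality slightly below the bath's to limit swelling.
3. Superfuse with 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose (pH 7.4, HCl), so that Ca²⁺ carries the current.
4. From −100 mV, step from −90 to −25 mV in 5 mV increments, which limits L-type overlap.
5. Subtract sweeps in at least 10 µM TTX and divide by capacitance to allow for cell size. Compare complete curves obtained with identical solutions.
6. Examine each cell before averaging, since opposite currents cancel. Outward differences call for longer dialysis and a drift check. Evidence for unmasking comes from a few septal and apical cells, so confirm it in epicardium against the pilot sweeps.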